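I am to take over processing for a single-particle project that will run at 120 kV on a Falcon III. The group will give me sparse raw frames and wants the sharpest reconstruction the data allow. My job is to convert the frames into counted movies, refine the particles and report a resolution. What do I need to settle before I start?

The first thing I must settle is where each electron's count goes. I would normally use centroids throughout, but this sensor was designed for 300 kV. At 120 kV, roughly one event in four covers at least five pixels, and the centroids of those events carry fine detail poorly. Backscattered charge probably skews them.

Could I pick a better point? The geometric centre is worse still. The brightest pixel is an improvement, but sharing the count evenly across the footprint beats it.

So I need the footprints, which rules out converting to EER first. I will threshold the gain-corrected frames and join connected pixels into events. Those of one to four pixels keep their sub-pixel centroids. Anything bigger, with N pixels, puts 1/N into each.

Reusing existing alignments would earn me about a tenth of an ångström or less. A fresh run can earn around half an ångström on a mid-sized complex, though it adds little for a big capsid. I will count this way and run everything from motion correction onward.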